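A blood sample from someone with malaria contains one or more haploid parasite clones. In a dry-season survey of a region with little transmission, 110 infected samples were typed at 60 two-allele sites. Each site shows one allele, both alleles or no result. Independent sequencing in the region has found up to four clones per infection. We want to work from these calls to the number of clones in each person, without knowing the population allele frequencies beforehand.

Suppose m unrelated clones each carry an allele with probability p. All carry it with probability p^m, and none do with probability (1 − p)^m. Ignoring genotyping error, a heterozygous call therefore has probability

H = 1 − p^m − (1 − p)^m.

THE REAL McCOIL's categorical method builds on these probabilities to fit m and p jointly, with m bounded by maxCOI. At p = 0.3, H is 0.42 for two clones and 0.97 for ten, so homozygous samples seem to exclude large m whatever the bound.

That argument assumes well-estimated frequencies and a converged fit. In practice, a generous bound at low transmission can give entirely homozygous samples very high estimates, particularly those with many missing or minor-allele calls. The evidence is simulated, and the cause remains unsettled.

Take the bound from independent local data, which here gives maxCOI = 4, and keep M0 within it. Average H over each sample's called loci at its estimated m, and compare this with its observed heterozygous fraction. Then vary the cap and starting value. Jumps in homozygous samples indicate artifacts, whereas excess heterozygosity at the cap argues for raising it.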